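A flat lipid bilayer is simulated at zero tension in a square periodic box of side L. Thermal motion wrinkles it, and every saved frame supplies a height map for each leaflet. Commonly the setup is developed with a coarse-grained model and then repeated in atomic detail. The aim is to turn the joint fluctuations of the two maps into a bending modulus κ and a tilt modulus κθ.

Equipartition gives bending and tilt a combined height spectrum (kT/L²)[1/(κq⁴) + 1/(κθq²)]. Leaflets share only a fraction of this, approximately 1 − (q/qd)⁴, where qd marks decoupling. Their cross-spectrum C therefore obeys

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Fit both moduli and qd using at least four wavevector magnitudes below 0.9qd. Because wavevectors scale as 1/L, the required lipid count scales as 1/qd². Moving DPPC from MARTINI (about 1.1 nm⁻¹) to CHARMM36 (0.82) thus nearly doubles it, so previously adequate boxes can fail. Approaching 5% precision requires roughly 1,800 lipids and longer runs to sample the slower modes.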